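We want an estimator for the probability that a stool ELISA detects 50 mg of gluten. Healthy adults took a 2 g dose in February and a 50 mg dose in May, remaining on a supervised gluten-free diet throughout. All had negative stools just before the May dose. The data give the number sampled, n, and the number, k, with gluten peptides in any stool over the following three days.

A stool can carry peptides from any dose still being excreted, and gram doses can reappear after negative days, a week or more later. Let p be the probability of detecting the new dose and c that of carryover. Assuming independence, a negative requires both to be absent, so observed positivity q satisfies 1 − q = (1 − p)(1 − c). Hence p = (q − c)/(1 − c).

Here the doses are months apart, far beyond gut transit, so c is effectively zero. The ordinary estimate, p = k/n, is correct, and the May positives count towards the May dose.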